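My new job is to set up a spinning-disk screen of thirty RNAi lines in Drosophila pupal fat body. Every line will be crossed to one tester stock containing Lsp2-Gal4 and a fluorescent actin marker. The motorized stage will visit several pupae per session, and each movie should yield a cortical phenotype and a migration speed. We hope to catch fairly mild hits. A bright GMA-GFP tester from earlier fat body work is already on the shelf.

The tester matters most, since its reporter will be in every cell I score. I will build it with LifeAct-GFP, which does not significantly affect speed with this driver in these cells. Utrophin-GFP slows them and leaves bundles, circles and an overly stable mesh. The shelf stock is harder to catch, because GMA-GFP shifts speed without those signs. Its past service proves nothing, and a better microscope does not remove a biological effect. With real hits as mild as 15%, I cannot afford an already perturbed background.

My insertion could still have some effect, so I will qualify it first.

1. I will make two Lsp2-Gal4 genotypes, one with nuclear mCherry and one with nuclear mCherry plus LifeAct-GFP.
2. I will mount around 20 pupae of each at roughly 16 hours after puparium formation and record for three hours. A low-power widefield system will do, leaving the spinning disk free.
3. I will use the thorax and 90-second frames for both, expecting about 3 µm/min. If the screen's stage loop takes five minutes, its speeds will read lower and will need controls sampled the same way.
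4. I will project the stacks in Z, track nuclei automatically, repair mistakes and retain tracks spanning at least 90 minutes.
5. I will take path length over duration for each track and average within pupae. Fractional bias equals the LifeAct mean divided by the mCherry-only mean, minus one. Resampling whole pupae will give me a confidence interval to compare with our smallest interesting hit.
6. On the spinning disk, I will follow cells moving mostly horizontally, every 30 seconds for 20 minutes. I should see about two waves per cell, strongest at the rear, and a changing mesh over only part of the cortex.

The tester must pass on both speed and dynamics. If we later swap its insertion or fluorophore, I will qualify it again.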